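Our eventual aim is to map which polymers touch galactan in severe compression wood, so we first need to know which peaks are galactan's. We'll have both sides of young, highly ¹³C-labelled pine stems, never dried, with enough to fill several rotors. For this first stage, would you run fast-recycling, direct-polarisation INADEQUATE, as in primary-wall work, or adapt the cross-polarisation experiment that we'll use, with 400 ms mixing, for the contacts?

Best answer: Sensitivity is what people usually fret about with carbon 2D spectra, but full rotors of highly labelled wood give you plenty. I'd think harder about using flexibility as an identity tag. That works while the target moves much more than everything around it. If a new setting restrains the target too, the contrast fades, and its broadened peaks sink among the others.

Galactan stands out from cellulose that way in primary walls. In compression wood, even straight from the plant, it is fairly immobile and disordered, and INADEQUATE recovers only pieces of it. Your contact map would inherit the gaps. You could label unrecognised galactan carbons as cellulose, and then report a cross peak within galactan as contact between the two.

Adapt the cross-polarisation experiment, running it as proton-driven spin diffusion with the mixing cut to 30 ms. At 400 ms you bring in neighbouring polymers, whereas at 30 ms you mostly stay within a residue. Record compression wood and opposite wood with the same acquisition and processing, since the latter gives you a background with little galactan.

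Next, slice both at galactose C4, which is 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones. Subtract opposite from compression, using the 89 ppm cellulose peak for your first scale factor and then trying values on either side. Broad peaks are fine. Carry forward to the contact map only those that keep their positions and add up to a whole galactose residue.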